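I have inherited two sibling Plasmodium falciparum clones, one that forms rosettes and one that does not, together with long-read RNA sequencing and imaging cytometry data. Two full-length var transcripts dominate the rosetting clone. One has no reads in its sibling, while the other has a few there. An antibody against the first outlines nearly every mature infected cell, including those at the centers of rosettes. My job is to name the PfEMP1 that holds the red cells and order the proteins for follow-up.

The images tempt me to order only the first variant. But if a cell displays two PfEMP1s, the idle one will also sit at the center of every rosette. A few reads in the sibling don't clear the second, since low expression may give no obvious rosetting. I need functional tests of both at once.

First, I'll keep every abundant, enriched transcript and annotate its head structure. DBLα1.5, 1.6 or 1.8 followed by CIDRβ, γ or δ favors rosetting, but other heads can do it too, so this only sets a ranking.

Second, I'll order both NTS-DBLα regions, with each adjacent CIDR made separately as a comparator and second immunogen. Downstream domains can wait.

Third, I'll incubate uninfected erythrocytes with each protein at 100 µg/ml for an hour on ice and measure binding by flow, including known rosetting and non-rosetting NTS-DBLα controls.

Fourth, I'll raise IgG against each NTS-DBLα and count rosettes after an hour at 37°C with 0.1–100 µg/ml, alongside irrelevant-variant IgG.

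Fifth, I'll stain both clones with every antibody. Stained fractions p and q must overlap by at least p + q − 1. That could reflect cross-reactivity, so I'll check with CIDR antibodies, cross-adsorption and two-color imaging.

I'll name the adhesin when staining, binding and disruption agree. Failed disruption alone won't settle anything, because some antibodies against real binding domains don't block. Failure in both functional assays points to a passenger. If neither protein binds, I'll check folding and try other domains. If rosettes survive 5 µg/ml trypsin for five minutes, I'll consider another adhesin family.

One variant per cell is still the norm, and the evidence for two is thin and may reflect culture adaptation. Even so, extra constructs now cost far less than a second round of immunizations.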